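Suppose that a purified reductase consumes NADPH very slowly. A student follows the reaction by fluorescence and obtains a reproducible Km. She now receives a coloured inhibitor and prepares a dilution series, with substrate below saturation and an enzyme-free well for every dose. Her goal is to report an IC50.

**1. Why might her established assay fail?**

The compound may dim NADPH while reducing an already tiny slope. Blanks can then decline faster than reactions, producing negative rates.

**2. Would calibrating at every dose help?**

No. Calibration changes a rate's size but cannot change its sign.

**3. What should she do?**

She should stop all reactions after equal times, while turnover remains linear, and quantify product by calibrated chromatography and mass spectrometry, where background is negligible. Fitting percent of uninhibited product to 100/[1 + ([I]/IC50)^h], with slope h, gives the IC50.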